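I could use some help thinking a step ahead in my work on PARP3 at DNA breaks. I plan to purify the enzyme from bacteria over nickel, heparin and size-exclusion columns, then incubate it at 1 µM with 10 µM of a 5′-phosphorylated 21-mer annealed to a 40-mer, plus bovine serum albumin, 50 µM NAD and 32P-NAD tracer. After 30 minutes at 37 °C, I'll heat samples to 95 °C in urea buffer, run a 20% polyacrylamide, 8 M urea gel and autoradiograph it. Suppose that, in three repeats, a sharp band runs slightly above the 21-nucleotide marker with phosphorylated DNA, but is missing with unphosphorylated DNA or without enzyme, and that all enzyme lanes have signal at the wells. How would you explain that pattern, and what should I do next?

I have a product that needs enzyme and a 5′ phosphate, carries label from NAD and runs slightly slower than the 21-mer. One ADP-ribose on that phosphate would fit, whereas polymer would give a ladder or smear.

What else could the bacterial preparation do with NAD? E. coli DNA ligase uses it to transfer labelled AMP to 5′ phosphates, which could give a similar band. But ligase strongly prefers a nick, which this two-strand substrate lacks, and little should survive three columns. I consider that unlikely beside 1 µM PARP3.

Could albumin or the tracer mislead me? Noncovalently bound NAD should not survive hot urea, and chemical labelling should also appear without enzyme. Heating might aggregate labelled protein at the wells or cost a little product, but it would not create a sharp band dependent on both enzyme and phosphate.

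My reading is that PARP3 mono-ADP-ribosylates the 21-mer's 5′ phosphate, while the well signal is mainly automodified PARP3, perhaps with some modified albumin. Next I would test the linkage. The band should resist proteinase K, and product made with 5′-32P DNA and unlabelled NAD should resist alkaline phosphatase while unmodified DNA loses its label. ARH3 with magnesium, or PARG, should restore the original, phosphatase-sensitive 21-mer. I would include olaparib and a catalytically inactive PARP3 to confirm the enzyme responsible, and use mass spectrometry to look for a gain of 541 Da, against 329 Da for AMP. Then I would compare nicks, gaps and blunt ends.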